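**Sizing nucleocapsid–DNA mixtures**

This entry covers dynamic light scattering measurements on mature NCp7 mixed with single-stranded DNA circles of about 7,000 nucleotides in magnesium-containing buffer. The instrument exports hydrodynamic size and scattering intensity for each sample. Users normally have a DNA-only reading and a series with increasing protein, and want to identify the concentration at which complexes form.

1. **Treat a fall in size as evidence of binding.** NCp7 pulls each loose circle into a smaller particle. Waiting for the size to rise locates aggregation, which comes later.
2. **Use the lowest DNA concentration that gives a reliable signal.** Concentrating the sample for better counts encourages fusion, even at an unchanged protein ratio.
3. **Record concentration and ratio.** DNA in ng/µL multiplied by three approximates µM nucleotides. Sample closely around one protein per 8–10 nucleotides, where compaction should peak.
4. **Start with 100 mM NaCl and 1 mM magnesium at pH 7.4.** Low salt, missing magnesium and linear DNA all promote clumping.
5. **Incubate each sample for 30 minutes at 37 °C.** Fusion is slower than compaction, so unequal waits distort the series.
6. **Log steep rises in size and intensity as aggregation.** A few clusters can dominate the scattering. Repeat with both partners diluted.
7. **Run matching samples on native agarose.** Compact circles should migrate ahead of free DNA, whereas aggregates trail or stay in the well.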